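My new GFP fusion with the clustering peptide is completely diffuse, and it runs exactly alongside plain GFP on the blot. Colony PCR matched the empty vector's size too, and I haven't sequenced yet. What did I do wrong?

You most likely picked an empty vector clone, which would explain the PCR, the blot and the diffuse signal together. Sequence the plasmid before doing more cell work. A short peptide adds only a few kilodaltons and a few dozen base pairs, so both gels could have missed it, and sequencing separates these possibilities:

1. The parental vector survived or closed on itself. This is much the likeliest cause. Digest about 1 µg with two enzymes leaving incompatible ends for an hour or two, then gel-purify the backbone. If you made the backbone by PCR, use about 1 ng of template and treat with DpnI afterwards.
2. The insert couldn't ligate, leaving only background colonies. Check the overhangs, and remember that ordinary oligos lack 5′ phosphates, so they need kinase treatment if the vector is dephosphorylated. Anneal them by cooling slowly from 95 °C, then dilute and ligate at a three- to tenfold molar excess over 50 ng of vector.
3. The insert is present but too small to have shown up. Check the reading frame, and look for a leftover GFP stop codon before a C-terminal peptide, or a missing start codon before an N-terminal one. Either gives plain GFP.

While you wait, screen another 12 to 24 colonies with one primer inside the insert and one in the vector, using empty vector as the negative control. Only correctly oriented inserts should give a band, and the right clone may already be on your plate.

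If you have to reclone, plate a ligation without insert alongside. Similar colony counts on both plates point to vector background, while almost none on either suggests a problem with the insert, ligation or competent cells. Should that round fail too, ordering the finished plasmid is usually the best use of your time.

Only if a verified fusion stays diffuse would I change the design, by moving the peptide or adding tandem copies. If it's a short β-sheet tag such as Y15, it may assemble poorly at the extreme C-terminus, so try it at the N-terminus or followed by HA. On monomeric GFP it can also form clusters too small to see, so check for lower fluorescence anisotropy than plain GFP before rebuilding.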